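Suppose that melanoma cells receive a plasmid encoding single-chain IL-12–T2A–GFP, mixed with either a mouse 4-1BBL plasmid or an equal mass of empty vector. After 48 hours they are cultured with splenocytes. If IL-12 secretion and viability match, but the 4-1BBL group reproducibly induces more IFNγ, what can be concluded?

Model answer: A secreted protein ahead of a 2A peptide raises the question of what is translated after it. A type II membrane protein in that position can lose nearly all surface display despite normal secretion, possibly because the preceding signal peptide interferes with its insertion. That is why 4-1BBL should go first when joined to IL-12.

Such an order effect requires the two to share a reading frame. Here only GFP follows the cytokine. The ligand comes from its own plasmid and transcript, so nothing is translated ahead of it.

The ordinary reading therefore holds. At matched cytokine output, adding 4-1BBL increases the IFNγ response in this co-culture, and neither construct needs rearranging.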